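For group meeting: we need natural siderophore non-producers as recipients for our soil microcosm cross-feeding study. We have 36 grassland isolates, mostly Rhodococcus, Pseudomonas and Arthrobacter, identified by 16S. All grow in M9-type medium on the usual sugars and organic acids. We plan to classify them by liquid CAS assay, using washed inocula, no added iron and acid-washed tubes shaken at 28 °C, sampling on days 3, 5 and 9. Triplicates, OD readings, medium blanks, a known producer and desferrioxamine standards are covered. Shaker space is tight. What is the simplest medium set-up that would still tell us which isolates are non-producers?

We want to know who cannot make siderophores, but CAS only tells us whether a supernatant pulls iron off a dye. For those to agree, an isolate has to grow, run short of iron, switch on synthesis and secrete enough to show above background. One M9 medium is tempting because everything grows in it, so where could that mislead us?

The base itself is a difficulty, because M9's heavy phosphate load competes for the dye's iron. Subtracting a blank cannot restore the lost range, so weak producers could vanish. MOPS buffer with about one millimolar phosphate largely solves that. Citrate would also react, so we leave it out. Timing worries us less, since three samplings across nine days should cover both quick pseudomonads and slow rhodococci.

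Carbon source is harder to dismiss. Growth on a substrate doesn't guarantee secretion on it, because substrates differ in how much iron their metabolism demands and which precursors they supply. Succinate generally suits pyoverdine production, but we cannot assume it suits our Rhodococcus and Arthrobacter. A dense, CAS-negative culture might therefore start producing in soil, undermining the cross-feeding experiment. Mixing substrates doesn't reliably help, as cells may use their favourite first and repress the other pathways. Trace iron poses a related risk, since a frugal isolate could get enough from our reagents never to induce synthesis, even in acid-washed tubes.

Fortunately, one convincing positive eliminates a candidate, so only negatives need more shaker space. We'll run all 36 in low-phosphate MOPS medium with succinate, in batches if necessary, then retest just the negatives in the same base with glucose. In that second round we'll add an iron-supplemented tube per isolate, where better growth will show that the unsupplemented cultures really were short of iron. Our recipients will be those that grow, show iron limitation and stay negative on both substrates. We can be reasonably confident in those, though production triggered only by soil remains possible.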